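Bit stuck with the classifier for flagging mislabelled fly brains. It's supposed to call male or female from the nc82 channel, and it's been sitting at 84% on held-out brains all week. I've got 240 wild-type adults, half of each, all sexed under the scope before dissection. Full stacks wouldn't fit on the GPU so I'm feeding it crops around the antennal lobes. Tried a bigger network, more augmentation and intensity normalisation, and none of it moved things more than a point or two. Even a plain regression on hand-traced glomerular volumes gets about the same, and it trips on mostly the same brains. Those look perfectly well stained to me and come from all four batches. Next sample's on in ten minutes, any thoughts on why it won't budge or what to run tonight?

Your crops are probably the limit. Two different methods failing on the same brains suggests that the sexes overlap in antennal lobe anatomy. In melanogaster, male-enlarged protocerebral regions separate them far better: the arch above the central complex, the ring around the mushroom body peduncle, their lateral junction and the pars intercerebralis region.

- Tonight, register the whole stacks to one mixed-sex template with CMTK or ANTs, at 1 to 2 µm voxels. Classify by total volume within a male-enlarged mask, or fit regularised logistic regression to the log Jacobians (local volume changes). Hold out one batch at a time, defining the mask from training brains only.
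- If that's too much setup, retrain on crops covering those regions or downsampled whole brains.

If the stubborn brains now come right, it was the crop. If they're confidently called the opposite sex from several regions, check for label swaps after dissection.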